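Researchers studying ageing tend to assume that a diet which lengthens average life will register in a standard survival test. In nematodes at 25°C, however, diet acts mostly on early mortality, and the logrank test can lose that effect among later deaths. A statistic covering everything is often insensitive to a change concentrated in one place.

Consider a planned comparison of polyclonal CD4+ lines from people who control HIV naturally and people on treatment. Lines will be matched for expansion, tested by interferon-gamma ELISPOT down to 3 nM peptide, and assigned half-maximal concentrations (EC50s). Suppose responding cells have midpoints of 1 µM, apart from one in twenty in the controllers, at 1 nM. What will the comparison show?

The dose axis here corresponds to the worms' age axis. The curves separate at low doses, where rare sensitive clones respond, and converge as the majority joins in. EC50 is read after they converge, giving about 0.9 versus 1 µM and a false impression of equivalent cells.

Just as survival analysts can weight early deaths, the immunologist should examine the low-dose tail. Titrate to 10 pM, starting with 30,000 cells per well, and choose beforehand to compare the lowest concentrations yielding twice background and about five excess spots. Use a Mann–Whitney test. To exclude response size as the explanation, confirm similar backgrounds and check that the separation remains after scaling each curve to its plateau.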